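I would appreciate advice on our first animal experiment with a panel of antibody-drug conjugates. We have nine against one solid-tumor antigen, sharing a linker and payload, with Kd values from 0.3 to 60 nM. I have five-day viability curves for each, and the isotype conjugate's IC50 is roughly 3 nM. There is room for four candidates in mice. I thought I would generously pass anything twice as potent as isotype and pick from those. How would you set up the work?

Your cutoff sounds generous, but it could still exclude the best candidate. A moderate-affinity, fast-dissociating conjugate can match isotype in a dish and give the longest tumor control in a mouse.

To see why, calculate occupancy as C/(C + Kd), using the isotype IC50 for C. At 3 nM, ignoring avidity, your tightest binder occupies about 90% of its target and your weakest about 5%. Background killing can therefore destroy the culture before the weakest has engaged. In a tumor, loose binding may help, because tight binders tend to stay beside vessels and undergo faster target-mediated clearance.

First, replace the cutoff. A candidate qualifies if it internalizes, is of good conjugate quality, and still binds cells specifically after conjugation. Titrate well above Kd, which means reaching at least several hundred nanomolar for your weakest.

Second, fill your four places with qualifying candidates that span affinities and epitopes, including a moderate binder. Add antigen-negative cells to the viability work, and use those curves only to describe payload sensitivity and background.

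Third, give equimolar doses at matched drug loading, with an isotype conjugate arm. This is where you establish target dependence.

Fourth, reduce doses in roughly threefold steps until the groups diverge, and watch for regrowth over six to seven weeks. A short experiment at a high dose can easily end in a tie.

Fifth, collect extra tumors at 24–72 hours for human IgG staining, and measure antibody in blood for three weeks or longer. Clearance differences may emerge only after the first week.

Finally, pick the tolerable conjugate with the most durable control at low dose.

Support for this approach comes from few antibodies, and it may not extend to sparse antigens or payloads without bystander activity. Your animal data will show whether a moderate binder wins for this target.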